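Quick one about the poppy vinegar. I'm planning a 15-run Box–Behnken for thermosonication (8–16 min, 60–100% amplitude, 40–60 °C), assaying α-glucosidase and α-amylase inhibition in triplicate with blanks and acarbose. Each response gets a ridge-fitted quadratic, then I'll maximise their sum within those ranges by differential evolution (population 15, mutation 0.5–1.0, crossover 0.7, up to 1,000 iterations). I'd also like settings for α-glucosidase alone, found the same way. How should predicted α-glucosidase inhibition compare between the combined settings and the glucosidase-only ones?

I first wonder what else the vinegar does in these assays. Its acetic acid can lower enzyme activity by shifting pH, while poppy pigments and reducing sugars can contribute to colour readouts. Heating and sonication could change those contributions through evaporation or pigment breakdown. That could matter for calling the effect specific inhibition, so I'd check the final assay pH and use blanks for each sample. But any such bias enters the one glucosidase model used for both predictions, so it cannot reverse their order.

Next I consider whether the search could miss the glucosidase maximum, letting the combined settings beat it by accident. A quadratic in three bounded variables is an easy problem for differential evolution with these settings, so I'd expect only tiny convergence errors. A grid over the ranges would readily confirm that.

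Both searches cover the same region, and one maximises glucosidase inhibition directly, while the other will give some up whenever it gains more amylase inhibition. Predicted α-glucosidase inhibition at the combined settings should therefore be lower than or equal to that at the glucosidase-only settings. The gap will be small if the two responses favour similar conditions, and zero if they share an optimum, such as the same corner. A noticeably higher combined value would indicate a convergence or coding problem.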